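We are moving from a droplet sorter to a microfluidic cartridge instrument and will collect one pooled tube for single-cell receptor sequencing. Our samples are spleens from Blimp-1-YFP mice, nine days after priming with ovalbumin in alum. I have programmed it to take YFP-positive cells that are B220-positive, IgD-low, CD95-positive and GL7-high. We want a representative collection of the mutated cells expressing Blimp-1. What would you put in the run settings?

That tube would overrepresent early differentiation, because germinal center cells appear to lose GL7 as Blimp-1 rises, whichever instrument sorts them. Keep your B220, IgD and CD95 gates, then plot GL7 against YFP. Collect all GL7-positive reporter-expressing cells, plus GL7-low or negative cells that are YFP-bright. Reject GL7-negative, YFP-dim cells, which are mostly germline and would contaminate the pool if you simply dropped GL7. The supporting evidence is limited and involves a different reporter and antigen, so sequence a few cells from each region, including the rejected one, before pooling.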